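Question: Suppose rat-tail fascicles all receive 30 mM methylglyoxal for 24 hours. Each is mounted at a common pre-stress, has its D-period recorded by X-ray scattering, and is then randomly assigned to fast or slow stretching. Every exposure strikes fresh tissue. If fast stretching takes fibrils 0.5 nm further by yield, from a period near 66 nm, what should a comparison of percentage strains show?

Model answer: Cumulative beam damage is the obvious concern, but no spot is exposed twice.

Each result is expressed against its own baseline, which misleads if the factor under comparison also alters that baseline. Between glycated and native tendon it does: methylglyoxal can shorten the starting period by 1–2 nm, so fibrils show more strain without necessarily reaching a longer period.

Here, however, identically glycated samples are randomised after their baselines are recorded. Stretching speed cannot affect an earlier measurement, so the groups share the shortening. Use (D − D₀)/D₀ as usual. Expect the fast group's strain to be higher by 0.5/66, about 0.8 percentage points, correctly reflecting a longer period at yield.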